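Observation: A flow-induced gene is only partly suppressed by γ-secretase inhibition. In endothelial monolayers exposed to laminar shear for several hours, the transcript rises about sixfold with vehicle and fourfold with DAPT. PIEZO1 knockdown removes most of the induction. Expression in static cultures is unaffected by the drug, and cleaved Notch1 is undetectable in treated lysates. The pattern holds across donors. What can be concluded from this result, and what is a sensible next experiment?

The induction depends largely on PIEZO1, and most of it proceeds without detectable Notch1 cleavage. Measured above baseline, the rise falls from five units to three, so DAPT removes about 40%. That alone does not implicate Notch or γ-secretase, because DAPT can also weaken calcium entry evoked by the PIEZO1 agonist Yoda1. Whether it does so under shear needs checking. The loss of cleaved Notch1 argues against underdosing, provided the band is clear in sheared vehicle controls, and the unchanged static expression excludes a simple baseline shift. Neither excludes a weaker calcium signal.

PIEZO1 may still drive both a Notch branch and a second pathway. However, γ-secretase has many substrates, and the data do not yet place Notch1 downstream of PIEZO1. Nor must the two branches be additive.

Next, measure shear-evoked calcium with fura-2, with and without DAPT at the same dose and timing. Then test induction with the ADAM10 inhibitor GI254023X at 5 µM, and with NOTCH1 knockdown crossed with DAPT, under static and shear conditions. Confirm that GI254023X and knockdown suppress cleaved Notch1 while sparing calcium entry. A reasonable design uses two independent siRNAs 48 to 72 hours before flow, 10 µM DAPT from an hour beforehand, and at least three donors, analysed as paired ΔCt values. HEY1 or HES1 serves as a Notch control and KLF2 as a general flow control. Monolayers should be inspected afterwards, since Notch1 loss can weaken junctions. Blotting for cleaved Notch1 in sheared PIEZO1 knockdown cells would test the order of the pathway at the same time.

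If GI254023X and NOTCH1 knockdown lower induction to about fourfold with calcium intact, and DAPT adds nothing, Notch1 probably accounts for the drug's effect. If only DAPT works, suspect reduced calcium entry. If DAPT spares calcium and still works despite good knockdown, NOTCH4 or another substrate becomes likely, and dominant-negative MAML1 would test for canonical Notch transcription. If knockdown does more than DAPT, a cleavage-independent role or an effect of prolonged Notch loss should be considered.

For the resistant portion, the best first candidate is the MEK5 and ERK5 pathway acting through KLF2 and KLF4. Knocking down both factors, with and without GI254023X, would test this, and near-complete loss of induction with the combination would support the two-branch model.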